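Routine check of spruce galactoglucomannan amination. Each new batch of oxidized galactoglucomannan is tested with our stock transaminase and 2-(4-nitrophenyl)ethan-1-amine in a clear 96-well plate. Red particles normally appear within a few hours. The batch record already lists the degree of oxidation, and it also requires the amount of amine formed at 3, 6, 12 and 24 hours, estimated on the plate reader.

1. Cover the wells tightly with clear adhesive PCR film and measure time zero. This film will collect the signal.
2. Shake the plate bottom up, so the particles gather on the adhesive in a see-through layer. Left suspended, they make wells too opaque to quantify reliably.
3. At each listed hour, right the plate, measure through the film at 440 nm against identically treated standards, and turn it over to continue collection.
4. Do not open, resuspend and reseal. The color leaves with the old film, so later results would be too low.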